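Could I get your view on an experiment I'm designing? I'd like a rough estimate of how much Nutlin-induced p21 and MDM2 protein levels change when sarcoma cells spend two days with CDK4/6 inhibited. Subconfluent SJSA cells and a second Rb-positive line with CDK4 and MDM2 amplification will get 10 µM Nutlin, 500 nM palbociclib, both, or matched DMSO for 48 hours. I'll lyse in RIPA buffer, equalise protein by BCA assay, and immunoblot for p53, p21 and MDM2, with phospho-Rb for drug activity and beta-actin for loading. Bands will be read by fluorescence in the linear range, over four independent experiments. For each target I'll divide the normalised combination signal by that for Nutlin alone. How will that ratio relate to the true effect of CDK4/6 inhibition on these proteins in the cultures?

The ratio assumes that a given amount of protein or actin represents comparable material in both arms. Palbociclib-arrested cells keep growing, so against cycling controls, equal protein can mean appreciably fewer cells. Here, however, the denominator is Nutlin alone, which also arrests cells with functional p53. Much of the size effect should therefore be shared. Actin also broadly tracks total protein, so any remaining size difference would affect molecules per cell much more than the relative abundance being measured.

Cell death might cancel less well. SJSA cells can undergo substantial apoptosis after two days in Nutlin, and palbociclib could change its extent. Simple cell loss is corrected by equal loading, so distortion requires dying cells to differ in target content and to be unequally represented. As a rough illustration, if material devoid of target made up 20% of one lysate and 10% of the other, the ratio would shift by only about 12%. That would blur a subtle effect but hardly alter a twofold one. Collecting floating and attached cells alike in every arm keeps the sampling consistent.

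The ratio should therefore approximate the true effect in both direction and size, which is adequate for a rough estimate. A value near 0.5 means that adding palbociclib leaves about half as much p21 or MDM2 per unit of cellular protein at 48 hours, and a value near 1 means little change.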